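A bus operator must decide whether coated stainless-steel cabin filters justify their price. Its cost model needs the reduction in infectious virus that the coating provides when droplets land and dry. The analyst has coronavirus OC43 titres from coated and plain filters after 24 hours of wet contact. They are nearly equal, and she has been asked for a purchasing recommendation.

Each log titre equals the starting value minus decay minus a surface effect. Subtracting them leaves the coated surface's effect minus steel's. Wet steel filter can contribute four-plus log against OC43 in a day, so equality cannot justify entering zero benefit.

Request a repeat with time-matched plastic dishes, which experience only decay. Plastic minus plain then isolates steel's effect. Also request all three surfaces after about three hours of uncovered drying, when steel can be inactive. Evidence is limited, so confirm that plain matches plastic before costing the coating from the dried plain-minus-coated difference.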